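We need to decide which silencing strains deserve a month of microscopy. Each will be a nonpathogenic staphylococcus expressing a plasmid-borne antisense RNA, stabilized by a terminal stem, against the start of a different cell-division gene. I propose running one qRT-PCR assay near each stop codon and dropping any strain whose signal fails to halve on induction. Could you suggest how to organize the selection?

That cutoff might discard useful strains. Against S. epidermidis yycF, this design can virtually extinguish binding-site signal yet leave distant signal nearly untouched.

Give each gene a primary assay with one primer under the antisense and one clear of it, so the construct cannot amplify exponentially. Because outcomes vary by laboratory, run your stop-codon assays alongside. Test both on equal parts induced and uninduced RNA, combined before reverse transcription; readings far beneath the linear average indicate interference. Use protein or activity for those cases and for strains flat at both positions. Eliminate nothing on stop-codon readings alone.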